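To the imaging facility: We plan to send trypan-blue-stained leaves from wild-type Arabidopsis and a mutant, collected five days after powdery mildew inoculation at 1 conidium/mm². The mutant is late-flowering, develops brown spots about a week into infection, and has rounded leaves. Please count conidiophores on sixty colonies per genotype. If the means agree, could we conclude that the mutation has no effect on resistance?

Thank you for the details. Your harvest falls before the mutant visibly reacts, and a cutoff suited to ordinary specimens makes slow responders look like nonresponders. We meet this in yeast microscopy: as cultures stop growing, a membrane dye takes hours longer to reach the vacuole, for unknown reasons, so the routine wait suggests failed delivery.

Your slow step is the spotting, which probably deprives the fungus of living tissue. Equal means would show similar early reproduction, but "no effect on resistance" could be a false negative. Limited evidence also indicates that resistance of this kind can depend on inoculum density, with heavier doses bringing lesions forward.

Please keep your sparse set as a comparison and add both genotypes at about 100 conidia/mm². Harvest on day seven, taking a leaf from each of at least ten plants per genotype, and check that spots appeared about three days earlier. Because colonies will overlap, we will report conidiophores per mm², including necrotic and empty fields.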